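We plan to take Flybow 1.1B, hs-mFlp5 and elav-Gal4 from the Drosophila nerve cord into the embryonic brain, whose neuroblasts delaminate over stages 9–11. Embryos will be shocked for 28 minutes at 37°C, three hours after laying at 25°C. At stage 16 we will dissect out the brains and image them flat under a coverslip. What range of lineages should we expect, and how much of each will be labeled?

Signal loss with depth would be the obvious concern in a whole head, but your dissection largely removes it.

Look instead at the gap between a short stimulus and the drawn-out appearance of the cells it is meant to mark. If the mark can be made only once those cells have formed, the earliest are favored, and any offspring they have already produced stay unmarked.

In the nerve cord, that seems to be how Flybow behaves. Recombination probably occurs in delaminated neuroblasts, often after their first division, rather than in the neuroectoderm. An early shock there undersamples about a fifth of the lineages. Your neuroblasts also emerge in succession, so I suspect that you will get too few late lineages and many clones without their oldest neurons. You might then underestimate both the variety and the size of brain lineages. I can't give you a fraction, or be sure that the bias carries over.

Test it before the main screen. From one-hour collections, shock one cohort at stages 5–8, about 2.5–3.5 hours after laying, and another at stage 11, about 6–7 hours. Image both at the same stage and tally the clone types. If the brain shares the bias, some types should be scarce in the first cohort and commoner in the second, in which case keep both. Check separately for missing first-born cells by comparing with clones from single DiI-labeled neuroectodermal cells.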